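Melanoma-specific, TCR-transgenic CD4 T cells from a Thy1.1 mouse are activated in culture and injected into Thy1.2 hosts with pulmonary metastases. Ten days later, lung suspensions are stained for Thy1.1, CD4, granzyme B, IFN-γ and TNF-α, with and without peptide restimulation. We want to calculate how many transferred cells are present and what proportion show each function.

Suppose the lung holds N donors. All retain Thy1.1, but under persistent antigen a potentially large fraction, f, lacks CD4. A CD4 gate captures only C = N(1 − f), so N = C/(1 − f).

If a function has frequency p in CD4-positive donors and q in the remainder, its overall frequency is (1 − f)p + fq. Reporting p errs by f(p − q). Expect this error to be negative for granzyme and positive for cytokine co-production.

Therefore gate live singlets on Thy1.1 first, profile them all, and then split by CD4, measuring f without restimulation.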